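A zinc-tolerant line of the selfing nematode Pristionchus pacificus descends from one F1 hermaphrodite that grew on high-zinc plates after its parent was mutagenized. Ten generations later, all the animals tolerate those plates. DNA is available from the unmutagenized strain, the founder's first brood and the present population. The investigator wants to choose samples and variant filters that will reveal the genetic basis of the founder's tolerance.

Suppose the founder was a/+; b/+, with two recessive loss-of-function alleles that protect jointly. Suppose also that a/a protects alone and b/b leaves no offspring. Zinc selection can then fix a, making b unnecessary.

Follow b without linkage or selection maintaining it. Ordinary selfing for n generations leaves a heterozygous fraction H = 1/2^n and a wild-type fraction W = (1 − H)/2. Only these classes are fertile, so the carrier share among fertile animals is:

H/(H + W) = 2/(2^n + 1).

This gives two thirds in the first brood, about 6% at generation five and 0.2% at ten. Selection and linkage slow the decline but need not stop it. A true-breeding population may therefore retain only half the explanation.

It follows that you should sequence the first brood against the parent and keep heterozygous calls, including those in essential genes. Allow low allele fractions, since b already makes up only one third of copies among that brood's fertile animals.

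How often founders fit this model is unknown. Rebuild a/+ and test it at the original zinc concentration. If it fails, compare a/+; b/+ with both single heterozygotes.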